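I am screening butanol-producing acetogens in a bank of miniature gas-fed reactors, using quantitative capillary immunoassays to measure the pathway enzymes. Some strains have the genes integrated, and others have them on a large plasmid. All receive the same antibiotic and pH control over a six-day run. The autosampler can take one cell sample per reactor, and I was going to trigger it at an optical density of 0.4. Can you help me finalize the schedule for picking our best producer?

Move the trigger to each strain's entry into stationary phase. Locate that point from pilot growth curves, keep the gas flowing, and sample triplicate reactors before density falls.

Whatever instrument reads the enzymes, an early sample can show a tie between strains that later separate, because plasmid expression can dwindle despite the antibiotic. That late difference may be what marks your best producer.

Rank the strains by pathway enzyme per microgram of soluble protein. The evidence for this timing is limited, so check final butanol titers and give them the last word.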